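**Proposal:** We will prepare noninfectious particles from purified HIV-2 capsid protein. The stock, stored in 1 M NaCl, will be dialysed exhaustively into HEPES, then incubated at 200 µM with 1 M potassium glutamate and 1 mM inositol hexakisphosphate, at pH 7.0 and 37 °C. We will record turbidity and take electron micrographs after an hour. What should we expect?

**Review:** Most readers will worry that aggregates also cause turbidity, but the micrographs cover that. I paused instead at the storage salt, since anything in vast excess can obstruct a reaction through otherwise trivial effects. NaCl can leave this protein unassembled, even at 3 M with the cofactor, although findings differ among groups and anyone relying on it should test it.

To interfere, however, the salt must reach the reaction, and dialysis removes it. The glutamate that follows supports assembly, and neutral pH avoids the predominance of spheres seen in acid. Expect clouding within minutes, and cones and tubes with some spheres. Proceed as written, confirming the shapes on the planned micrographs.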